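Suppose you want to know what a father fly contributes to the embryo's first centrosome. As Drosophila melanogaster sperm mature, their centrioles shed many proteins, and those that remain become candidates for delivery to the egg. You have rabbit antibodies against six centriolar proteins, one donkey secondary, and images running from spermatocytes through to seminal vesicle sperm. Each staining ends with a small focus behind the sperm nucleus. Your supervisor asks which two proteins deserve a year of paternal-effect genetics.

Before ranking anything, ask what those six stainings share. They share a donkey IgG, and most donkey or goat IgG secondaries bind the centriolar region of mature fly sperm unaided. You might spend your year on a protein the sperm has already discarded.

Notice how the familiar safeguards fail. A background control read in spermatocytes or early spermatids can be perfectly dark. A centriole marker partly overlaps the false focus. Another ordinary secondary will probably bind there as well.

So rebuild the candidate list, and begin by changing what the detector is made of. For your rabbit antibodies, choose an alpaca VHH nanobody or a chicken IgY secondary. If you bring in a chicken primary, goat anti-chicken would put IgG straight back, so find an anti-IgY VHH or label the primary itself. Starting conditions are 2 mg/mL carrier-free antibody in 0.1 M bicarbonate at pH 8.3, one hour with a tenfold molar excess of NHS-ester dye, and then desalting. You will sacrifice some brightness.

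Next, give your fixed, blocked squashes a night at 4 °C in the fluorescent reagent. Follow with three five-minute washes in PBS containing 0.1% Triton X-100, three in plain PBS, a DNA stain and mounting.

Now comes the slide that matters most: mature sperm with secondary alone, incubated and imaged exactly like the rest. Accept only a reagent and dilution that show nothing at the nuclear base. For a directly labeled chicken antibody, the equivalent is nonimmune IgY with the same concentration and dye load. You need these checks because few alternative conjugates have been examined, direct labeling is an extrapolation, and nobody knows why the binding occurs.

Finally, your rabbit primaries might stick too, so include matched nonimmune rabbit IgG. Confirm each surviving candidate with sperm lacking it or with a fluorescent tag, using Poc1B-GFP to locate the centriole. Then choose your two proteins.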